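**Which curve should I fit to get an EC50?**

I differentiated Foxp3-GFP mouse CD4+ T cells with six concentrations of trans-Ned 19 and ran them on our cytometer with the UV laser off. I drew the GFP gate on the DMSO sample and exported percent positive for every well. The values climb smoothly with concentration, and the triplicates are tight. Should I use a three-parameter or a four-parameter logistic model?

**Best answer:** Regate before fitting either. Trans-Ned 19 can fluoresce in the GFP channel even without UV, pushing negative cells over your DMSO gate. That can produce a smooth, repeatable curve whose EC50 describes compound loading.

Treat GFP-negative cells with DMSO and all six concentrations, handling them like your reporters. Place each concentration's gate at the 99.5th percentile of its own negatives, apply it only to reporters at that concentration, and fit those percentages.

Evidence for this artifact is limited, so let your controls decide. If they don't shift, your original gate stands.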